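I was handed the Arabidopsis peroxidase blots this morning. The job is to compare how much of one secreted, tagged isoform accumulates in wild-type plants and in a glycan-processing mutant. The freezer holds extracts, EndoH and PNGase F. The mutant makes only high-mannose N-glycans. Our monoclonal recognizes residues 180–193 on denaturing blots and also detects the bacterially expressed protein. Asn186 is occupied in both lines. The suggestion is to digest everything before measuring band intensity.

Asn186 sits inside the epitope, so I need to think about what digestion leaves behind. Wherever PNGase F removes that glycan, I get aspartate. The bacterial protein still has asparagine, so it only tells me that sugar is dispensable.

Worse, the loss could be unequal. Plant glycans with core alpha-1,3-fucose resist PNGase F, whereas the mutant's glycans should come off. The mutant lane could go blank while the wild type stays visible, and I would wrongly report less protein.

I'll run each extract untreated, with EndoH and with PNGase F. EndoH should shift the mutant protein while keeping its asparagine, so that band may survive. I'll probe a duplicate for the tag, stain for overall recovery, and include enzyme alone to locate its band near 35 kDa.

If the tag persists where the monoclonal fades, I'll call it lost recognition and quantify by tag. If both vanish, I'll check transfer and then sample loss. There is too little precedent to be sure this antibody will fail, so the paired blots will decide.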